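When is a silenced control a safe blank? Malaria researchers silence the parasite's surface protein PfEMP1 and subtract the antibody binding that remains. Some PfEMP1 probably persists, so they subtract too much and underrate it. Any blank that still contains the thing being measured shrinks the answer.

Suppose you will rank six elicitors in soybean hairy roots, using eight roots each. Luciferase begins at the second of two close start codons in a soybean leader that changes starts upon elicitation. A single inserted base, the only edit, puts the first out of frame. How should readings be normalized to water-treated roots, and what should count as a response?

Both decisions treat a slightly modified construct as inactive, although such constructs often keep working at a lower level. The frameshift corresponds to silencing, and water-treated roots to the blank. Ribosomes that bypass the first start probably supply the remainder. If so, fold changes will shrink and weak elicitors may be scored as inert.

Leftover PfEMP1 can be digested away, but this background must be designed out. The recipe rests on one leader and needs checking in soybean.

1. Compare water-treated roots with roots lacking luciferase.
2. If they read higher, rebuild with both a strong Kozak context at the first start and about 15 extra nucleotides between the starts. Don't rely on either alone.
3. Preserve the whole leader, and keep the gap indivisible by three.
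4. Confirm induction, which should survive, then set thresholds from the new baseline.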